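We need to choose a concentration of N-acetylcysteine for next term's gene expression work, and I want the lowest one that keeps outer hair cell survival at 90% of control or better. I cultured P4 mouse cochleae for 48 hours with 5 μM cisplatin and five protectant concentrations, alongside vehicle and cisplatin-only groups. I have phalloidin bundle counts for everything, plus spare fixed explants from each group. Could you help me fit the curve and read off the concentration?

Counts like yours arise because phalloidin lights up actin at the top of the epithelium, and each bundle is then taken to represent a cell. Cisplatin can break that link by decapitating the cell, so that the bundle stays with no body attached. Your curve could therefore cross 90% at a concentration that is too low.

At this exposure, think of about 7% of cells being affected. Gentamicin affects nearer 2%, which is why surface counts are usually adequate for that drug. Get intact counts from your spares before fitting anything.

1. Label every group, including vehicle, with phalloidin and an antibody to myosin VIIa.
2. Select a 220 μm stretch 20% of the way in from each end, and keep the apical and basal results apart.
3. Collect stacks from the bundle tips through the bodies. Score plane by plane, because projections can lend a bundle its neighbor's body.
4. Record bundles with bodies, bundles alone and bodies alone. Only the first class counts as intact, and this is the decisive step. List bodies alone separately as possibly living cells.
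5. At each concentration, compute 100 × mean intact count / mean vehicle intact count.
6. Find d, the fraction of bundles without a body, for each group. Intact survival equals bundle survival × (1 − treated d) / (1 − vehicle d). If d were 0.07 with treatment and zero with vehicle, an apparent 93% would be about 86% and miss your cutoff.
7. Fit the intact values and choose the lowest concentration that reaches 90% in both regions, allowing for uncertainty in the fit.

Please do not simply discount your existing curve by 7%. That figure is loosely established, and d may change with protectant concentration. Also remember that your chosen dose will reflect structure at fixation, which does not guarantee function or lasting survival.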